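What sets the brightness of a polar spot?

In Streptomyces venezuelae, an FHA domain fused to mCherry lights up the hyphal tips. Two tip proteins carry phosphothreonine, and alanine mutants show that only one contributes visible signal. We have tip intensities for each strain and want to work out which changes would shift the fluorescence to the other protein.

The usual move, exchanging motifs, addresses only part of what sets brightness. Below saturation, bound sensor equals F × P/K, where F is free sensor, P is accessible phosphosite and K is the whole protein's dissociation constant. Hence old signal divided by new equals (P_old/P_new) × (K_new/K_old). A swap transfers neither protein abundance nor distant contacts contributing to K, so this ratio can stay large.

Either factor needs testing. For K, model both whole phosphoproteins with the domain, then mutate target-specific outside contacts on each partner and both, controlling for phosphorylation, expression and aggregation. For P, check whether domains with different preferences choose the same protein.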